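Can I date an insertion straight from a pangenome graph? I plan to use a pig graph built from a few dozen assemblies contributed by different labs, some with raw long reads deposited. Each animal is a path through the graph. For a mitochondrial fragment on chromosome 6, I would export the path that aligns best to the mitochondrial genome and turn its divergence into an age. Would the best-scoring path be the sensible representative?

No, because that rule selects the copy that looks youngest. A graph inherits the sequences of its input assemblies, and in pigs some assemblies carry certain mitochondrial insertions at about 98% identity while most have about 90%. Taking the former cuts a divergence-based age roughly fivefold.

Export every path between the same two nuclear flanks and align each to one mitochondrial genome. Count the assemblies supporting each identity, and note their pipelines, since two or three matching outliers settle nothing. If all agree, date the fragment in the ordinary way.

For a path several percentage points above the rest, leave the graph and fetch that animal's raw long reads. Keep those extending from unique flanks into the fragment and make a consensus. If it is more diverged than the path, start by trying a date from the consensus, a sensible repair that still needs validating. If it reproduces the path, the sequence is real, although it shares its insertion date with every other copy. Where reads are unavailable, use the lower identity that many assemblies share.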